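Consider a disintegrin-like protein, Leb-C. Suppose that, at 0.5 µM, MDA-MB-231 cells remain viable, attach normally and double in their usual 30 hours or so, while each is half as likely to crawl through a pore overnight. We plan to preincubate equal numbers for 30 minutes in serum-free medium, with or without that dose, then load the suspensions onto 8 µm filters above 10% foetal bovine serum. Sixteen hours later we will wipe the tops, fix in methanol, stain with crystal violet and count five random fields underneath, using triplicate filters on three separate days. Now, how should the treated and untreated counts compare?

If I imagine consistent filters giving a misleading answer, I first suspect cell number, because a stained cell underneath could have crawled there or been born there. With a 30-hour doubling time, 16 hours allows at most about a 1.45-fold increase, so even complete arrest would by itself lower treated counts only to roughly 70% of control. Here the treated cells stay viable and divide normally, so growth multiplies both counts about equally and cancels from the ratio.

I next wonder about adhesion, since a disintegrin-like protein might stop cells gripping the filter or let them wash off the underside during fixation. Either would look like reduced movement. To mimic a twofold effect, though, about half the treated cells would have to be lost, and attachment is normal at this dose. I see little reason for 30 minutes in serum-free suspension, shared by both groups, to change that.

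I therefore expect the treated filters to show about half as many cells per field as the untreated ones, for example 100 against 200. I would read that as roughly 50% inhibition of migration towards serum by 0.5 µM Leb-C.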